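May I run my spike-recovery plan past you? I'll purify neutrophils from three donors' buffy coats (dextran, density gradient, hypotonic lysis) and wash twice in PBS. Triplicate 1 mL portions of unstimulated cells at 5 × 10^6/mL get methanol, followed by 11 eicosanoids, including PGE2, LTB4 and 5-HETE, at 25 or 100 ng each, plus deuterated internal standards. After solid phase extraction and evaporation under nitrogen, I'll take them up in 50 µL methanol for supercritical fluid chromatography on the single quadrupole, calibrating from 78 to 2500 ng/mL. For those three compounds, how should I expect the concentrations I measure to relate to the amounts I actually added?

Taking up 25 or 100 ng in 50 µL gives nominal concentrations of 500 or 2000 ng/mL. Both fall within the calibration range, whose lowest point corresponds to 3.9 ng per sample.

The neutrophils could contribute analyte of their own, particularly LTB4 and 5-HETE. A 20% bias at the low spike would require 5 ng from five million cells. Strong stimulation can produce considerably more than that, but these compounds are made on demand rather than stored, and washed, unstimulated cells should contribute roughly a nanogram or less, with little PGE2. The washes remove most material released during isolation, and adding methanol first stops both further synthesis and metabolism of the spike. The likely contribution is a few percent at most, which an unspiked portion from each donor can confirm.

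Extraction losses and ion suppression may reduce raw peak areas. However, the deuterated standards enter before extraction, so analyte-to-standard ratios largely cancel both effects, especially where each compound has its own labelled analogue. The result therefore measures corrected recovery, while absolute extraction yield would require comparison with extracts spiked afterwards.

Measured PGE2, LTB4 and 5-HETE should each be close to the amounts added, at about 500 ng/mL for 25 ng and 2000 ng/mL for 100 ng. Agreement within roughly 15 to 20% is a reasonable expectation, with a fourfold difference between levels and no appreciable excess from the cells.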